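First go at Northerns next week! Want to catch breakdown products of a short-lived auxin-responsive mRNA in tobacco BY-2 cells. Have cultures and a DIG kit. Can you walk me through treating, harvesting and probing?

I'd induce with auxin, block transcription and collect a short time course. BY-2 medium already contains 2,4-D, so wash three-day-old cells three times in auxin-free medium and culture overnight. Add 10 µM NAA for 30 to 60 minutes, keeping a solvent control, then 100 µg/ml actinomycin D. Sample at 0, 10, 20, 40 and 60 minutes.

Vacuum-filter 5 to 10 ml per sample and freeze immediately in liquid nitrogen. Grind frozen, extract with TRIzol and check that the rRNA is sharp. Run 15 to 20 µg on a 1.5% formaldehyde agarose gel in a fume hood, or use 6% polyacrylamide with urea for fragments below 500 nucleotides. Transfer to positively charged nylon (electroblot polyacrylamide) and UV-crosslink.

Hybridize overnight in DIG Easy Hyb with a full-length antisense RNA probe at 50 to 100 ng/ml and 68°C, or 50°C if your kit makes DNA probes. Wash twice in 2× SSC at room temperature and twice in 0.1× SSC at hybridization temperature, all with 0.1% SDS. Follow the kit's chemiluminescent detection, taking short and long exposures.

Add an intact synthetic target transcript to an uninduced sample at lysis to reveal handling damage. Intermediates often disappear too quickly to see, so if you get only full-length RNA, try depleting XRN4. If fragments appear, map them with end-specific probes.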